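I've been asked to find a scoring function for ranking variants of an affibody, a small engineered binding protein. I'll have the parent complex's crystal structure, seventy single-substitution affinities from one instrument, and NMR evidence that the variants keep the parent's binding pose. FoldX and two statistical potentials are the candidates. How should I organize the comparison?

The obvious fear is that mutants bind in a new orientation, but the NMR evidence answers that. What remains is that I must manufacture the inputs before testing anything. If one procedure makes them all, its errors survive any amount of resampling. Lineage dating has this trouble: an age with a tight bootstrap interval can jump when the sequences are realigned. My alignment, so to speak, is the model builder, and an unlucky choice could make a sound score look useless.

I'll really be ranking builder–score combinations. For antibodies, FoldX's correlation can be about twice as high with Rosetta as with Modeller, though I can only suspect an effect in affibodies. So I'll use both, making twenty models per variant and parent with the same template and minimization. I'll average each score, bootstrap the six combinations over variants, and check the best against a withheld set.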